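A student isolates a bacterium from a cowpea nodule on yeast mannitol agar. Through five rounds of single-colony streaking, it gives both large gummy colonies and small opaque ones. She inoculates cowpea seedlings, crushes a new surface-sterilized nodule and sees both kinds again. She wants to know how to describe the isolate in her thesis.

**Does this persistence demonstrate dimorphism?**

No. Two tightly associated organisms can found one colony and share one nodule, so she should suspect a mixture.

**What should replace further streaking?**

She should vortex one colony at maximum speed for five minutes in buffer containing sodium deoxycholate, then plate dilutions. Comparing several dilute concentrations with plain buffer lets her choose one that spares both types.

**What would settle the description?**

After at least a week, she should subculture and fingerprint several colonies of each kind. Descendants that breed true and differ genetically are separate strains.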